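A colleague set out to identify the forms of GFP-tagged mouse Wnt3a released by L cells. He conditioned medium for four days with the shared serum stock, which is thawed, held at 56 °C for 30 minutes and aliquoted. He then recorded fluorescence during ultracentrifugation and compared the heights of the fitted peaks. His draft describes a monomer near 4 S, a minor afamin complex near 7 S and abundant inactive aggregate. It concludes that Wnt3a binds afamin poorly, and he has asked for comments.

The conclusion does not follow, chiefly because of how the serum was prepared. Treatment at 56 °C reduces formation of the afamin complex, probably by damaging afamin itself. A small 7 S peak beside abundant heavy material is just what this stock should produce. I recommend the following revision.

First, obtain unheated serum from the same lot. Set up parallel cultures with it, with a heated portion, and with a heated portion plus purified afamin, making all treatments before culture. Include nonexpressing cells. This is the essential change, because the size of the loss must be measured for his lot and heating time.

Second, run the low-fluorescence media at 42,000 rpm and 20 °C, avoiding detergent and concentration. Fit c(s) and apply s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Here η and ρ are the measured viscosity and density, v̄ is partial specific volume, and w refers to water at 20 °C.

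Third, revisit the labels. A 4.2 S peak shared with nonexpressing cells is albumin-associated background, and true monomer should be negligible. The afamin complex belongs near 7.0 S and the probable trimer near 9.6 S. Faster peaks shift with dilution and should not be given masses.

Fourth, replace heights with fractions of total area, since height understates broad features. Even unheated serum should give only about a third as afamin complex and about half as large assemblies. Rescue by added afamin would implicate heating, and shrinkage after afamin immunodepletion would confirm the peak's identity.

Finally, remove the word "inactive" unless he can support it. These assemblies appear to signal, which he can check by comparing reporter activity per background-subtracted GFP fluorescence. Co-culture with cells secreting the Frizzled8 cysteine-rich domain should move signal to about 6.0 S, and sFRP2 should move less of it to about 5.4 S. Inactive, disulfide-linked oligomers would largely resist Frizzled8.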